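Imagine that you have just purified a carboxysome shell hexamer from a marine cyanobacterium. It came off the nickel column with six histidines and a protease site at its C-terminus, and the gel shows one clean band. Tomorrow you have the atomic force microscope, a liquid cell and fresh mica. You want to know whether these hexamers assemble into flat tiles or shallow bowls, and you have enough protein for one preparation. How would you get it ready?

Leave the tag and linker on. Deposit 50–100 ng in MES or phosphate at pH 6.5, without divalent cations. Mild acidity helps charge the histidines, which tether the sheet to negative mica and probably leave it room to bend. If nothing binds, try pH 6.0.

Cleaving feels cleaner, but it can abolish adsorption. You then add magnesium and more protein, and may get beautiful flat sheets whose curvature has been concealed. The evidence comes from one protein family, so check any bowls with a different linker when you can.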